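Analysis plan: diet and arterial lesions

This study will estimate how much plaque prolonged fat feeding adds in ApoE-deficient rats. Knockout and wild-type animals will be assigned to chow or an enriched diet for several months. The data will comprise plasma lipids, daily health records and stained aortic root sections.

Plaque comparisons require surviving knockouts, so Paigen diet containing 21% fat, 1.25% cholesterol and 0.5% cholic acid is excluded. Though tolerated for months by wild types, it can cause sudden death in all knockouts within two weeks, with lung edema the presumed cause. Because findings vary by laboratory, we will first verify survival on a milder diet in several knockouts, observed twice daily for at least four weeks. Edema or emboli will disqualify it. Only then will we compare mean percentage root plaque per rat against chow-fed knockouts, reporting all deaths.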